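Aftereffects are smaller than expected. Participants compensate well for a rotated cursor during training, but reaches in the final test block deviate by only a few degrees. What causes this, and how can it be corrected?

The likeliest cause is that participants are compensating by deliberately aiming off target, then dropping that strategy in the test. Only the implicit part remains, typically 10° to 20° even with large rotations. A few degrees is low, so something is probably also weakening that part or letting it fade.

Start by plotting the test block trial by trial, subtracting each target's baseline bias and aligning the signs of clockwise and counterclockwise groups so they don't cancel. If the first reaches deviate well and later ones don't, you are averaging the effect away. A visible cursor washes it out quickly, and it decays even without one, including during a pause for instructions. Remove all feedback, start within seconds of training and use the first four to eight trials as your measure.

If even the first reaches are small, look at training. Long reaction times and abrupt jumps in individual learning curves suggest aiming. Delayed or endpoint-only feedback weakens implicit adaptation, as does a visible hand, so cover the arm, show a continuous cursor and keep display lag low. Filming the hand and screen together in slow motion will reveal the lag. Ask for fast slicing movements and score direction at peak speed, since corrections during the reach can make compensation look better than it is.

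Also check that the test uses the trained targets and hand, because adaptation is local. It peaks near where people aimed, so with a large rotation and few targets, reaching straight at the target can miss much of it.

For the next run, I'd ramp up to 30° over about 100 trials, hold it for another 100 and use eight targets. Teach the instruction "reach straight at the target" during baseline so the test needs only a brief cue. If aftereffects stay small, try a 15° error clamp in a few people. That should produce well over 10°, and if it doesn't, suspect the apparatus or analysis.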